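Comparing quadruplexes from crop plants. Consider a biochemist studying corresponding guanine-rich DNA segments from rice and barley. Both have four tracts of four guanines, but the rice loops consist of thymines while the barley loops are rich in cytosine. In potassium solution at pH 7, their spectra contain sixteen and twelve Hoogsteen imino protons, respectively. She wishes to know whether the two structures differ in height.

Both may contain four quartets. Near neutral pH, stacked loop C•C pairs can alternate between protonation states and conceal all four iminos of the adjoining quartet. Because refrigeration may not halt this motion, the appropriate variable is pH.

She should titrate each folded sample from about pH 9.4 to 4.5, sampling several values below 6 without annealing again. The greatest imino area, expressed in protons and divided by four, estimates the quartet number. The effect's generality is uncertain, and the estimate holds at neutrality only if aromatic signals show an unchanged fold.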